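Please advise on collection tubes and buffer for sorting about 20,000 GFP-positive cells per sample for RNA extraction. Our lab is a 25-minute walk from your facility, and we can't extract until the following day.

Sort directly into lysis buffer and freeze the samples, which makes both the walk and the overnight wait harmless.

1. Bring 1.5 mL RNase-free, low-binding tubes containing 350 µL Buffer RLT Plus with 1% beta-mercaptoethanol, for extraction with the RNeasy Plus Micro kit. Include a few spares.
2. Bring your cells on ice, filtered, in PBS with 1% BSA and a viability dye such as DAPI, along with GFP-negative cells for gating.
3. With a 100 µm nozzle, 20,000 cells add roughly 60 to 80 µL of sheath fluid. Keep this below about 100 µL per tube, or add more lysis buffer.
4. Vortex each tube as soon as its sort finishes, spin briefly and freeze on dry ice. Carry the tubes back on dry ice and store them at −80°C.
5. The next day, thaw until any salts have dissolved, scale the ethanol to the actual volume and elute in 14 µL.

If your lab prefers phenol extraction, collect into 750 µL TRIzol LS, bring the sample portion to 250 µL with RNase-free water, and precipitate with glycogen. Please tell us beforehand so that we can confirm handling arrangements. Avoid RNAlater, because so few cells pellet poorly in it.

Expect roughly 20 to 400 ng RNA depending on cell type, which is best measured with a high-sensitivity Qubit or Bioanalyzer assay.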